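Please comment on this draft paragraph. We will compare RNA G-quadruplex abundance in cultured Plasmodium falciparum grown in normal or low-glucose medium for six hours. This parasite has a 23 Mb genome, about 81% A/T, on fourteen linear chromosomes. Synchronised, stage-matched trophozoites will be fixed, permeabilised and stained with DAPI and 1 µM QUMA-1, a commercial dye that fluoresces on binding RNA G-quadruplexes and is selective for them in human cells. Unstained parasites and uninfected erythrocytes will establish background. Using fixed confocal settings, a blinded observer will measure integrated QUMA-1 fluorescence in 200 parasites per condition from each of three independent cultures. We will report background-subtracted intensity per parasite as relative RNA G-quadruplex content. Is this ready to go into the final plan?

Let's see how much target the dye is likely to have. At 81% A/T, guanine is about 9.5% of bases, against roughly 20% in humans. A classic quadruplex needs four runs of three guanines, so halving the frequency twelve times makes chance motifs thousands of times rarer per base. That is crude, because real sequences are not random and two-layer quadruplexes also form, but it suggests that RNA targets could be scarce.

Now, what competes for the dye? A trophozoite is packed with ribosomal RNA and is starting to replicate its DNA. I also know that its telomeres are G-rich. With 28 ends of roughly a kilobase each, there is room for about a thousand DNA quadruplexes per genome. Those DNA structures closely resemble the dye's intended target, and permeabilisation gives it access to them. A preference for RNA that suffices in a large human cell may not suffice in a tiny parasite with guanine-poor transcripts. I can't calculate the split, but there is a real risk that much of the fluorescence is nuclear DNA signal.

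Your controls would not notice, since unstained parasites have no dye and uninfected erythrocytes have no nucleus. Nor would the DNA signal reliably cancel. Six hours of low glucose could delay replication in parasites that still look stage-matched, and you would report less DNA as fewer RNA quadruplexes. Competition with another quadruplex ligand would not separate them, because it could displace dye from both.

So the paragraph isn't ready. For both media, treat parallel fixed, permeabilised slides with buffer alone, DNase, or RNases A and T1 before staining, using loss of DAPI signal to confirm DNA digestion. Base the comparison on fluorescence that survives DNase and is removed by RNase. Call even that candidate RNA G-quadruplex signal, because weak binding to abundant ribosomal RNA would behave similarly. Without those digestions, whole-parasite intensity can be reported only as QUMA-1 fluorescence, with no conclusion about RNA G-quadruplex abundance.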